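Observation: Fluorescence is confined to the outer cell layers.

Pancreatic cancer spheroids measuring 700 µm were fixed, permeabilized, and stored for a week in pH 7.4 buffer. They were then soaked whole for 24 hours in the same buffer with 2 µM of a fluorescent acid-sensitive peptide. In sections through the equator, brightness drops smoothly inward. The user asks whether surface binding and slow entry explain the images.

Assessment: They do. A brilliant core beneath a dim band is expected when living, acid-producing spheroids spend about a day retaining a probe such as pHLIP variant 3. These specimens were fixed and equilibrated in buffer before labeling, so no acidic interior remained to drive insertion.

Response: Treat the gradient as ordinary adsorption with limited penetration. Subtract the background measured in an unstained section and record how far the label reaches. No further correction is needed. The images say nothing about the pH these spheroids had while alive.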